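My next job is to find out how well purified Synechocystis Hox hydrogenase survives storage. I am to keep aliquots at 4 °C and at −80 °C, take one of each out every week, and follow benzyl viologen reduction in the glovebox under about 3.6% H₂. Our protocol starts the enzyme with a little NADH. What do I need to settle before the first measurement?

I mustn't confuse a fading assay with storage damage. In cleared extract, net dye reduction by this enzyme ends after around 30 minutes, glovebox or not. Anoxic desalting followed by 2.5 mM reduced glutathione gives about twice the peak rate and over two hours of reaction. But I have purified protein, so I can't assume that gain, or any advantage over NADH.

I'll therefore try one batch plain, desalted, with glutathione and with both, beside our NADH protocol. I'll match protein, remembering the roughly fivefold column dilution, and read for 200 minutes. I need a thiol-only blank, plus matched hydrogen-free blanks to subtract, because NADH can drive dye reduction without hydrogen.

I'll also seal the aliquots anoxically. Extract loses about nine-tenths of its initial rate after seconds in air, and I won't gamble on pure enzyme being tougher.

If NADH matches or beats the alternatives, I'll keep it. Otherwise I'll use the winner every week, choosing one step over two if they tie.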